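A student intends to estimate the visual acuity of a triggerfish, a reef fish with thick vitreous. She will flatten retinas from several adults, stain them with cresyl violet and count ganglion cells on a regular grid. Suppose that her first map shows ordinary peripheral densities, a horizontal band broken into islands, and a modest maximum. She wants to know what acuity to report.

**1. Do the ordinary peripheral densities make the maximum trustworthy?**

No. They cannot validate the band, or visual streak. Vitreous can be hardest to remove along the central meridian, which overlaps the streak, and mounts with remnants can stain too faintly to count. Acuity scales with the square root of peak density, so overlooking half the cells there lowers it by about 30%.

**2. What should she look for?**

She should note remnants and compare staining along the meridian and at the peak with the periphery. Faint areas are missing data. If pale spots lie under remnants, my bet is that the vitreous spoiled the staining. Blaming it for the islands is only a suspicion, since a grid that skips a narrow peak, or undercounting of crowded cells, could also spare the periphery.

**3. What should she do next?**

My first try would be better cleaning. In a few fish, she should clear one retina especially thoroughly, prepare its partner normally, stain them together and count blind on one grid. Pale, low-count patches that match remnants and vanish with cleaning point to vitreous. She should withhold acuity until she has an evenly stained streak and peak.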